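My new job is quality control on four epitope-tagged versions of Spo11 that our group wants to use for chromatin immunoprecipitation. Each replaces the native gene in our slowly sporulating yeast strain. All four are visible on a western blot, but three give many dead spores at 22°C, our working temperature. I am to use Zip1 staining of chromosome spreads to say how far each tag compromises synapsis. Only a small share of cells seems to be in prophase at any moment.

Most people would begin by deleting NDT80 so that pachytene nuclei pile up. But a tag that weakens Spo11 makes a hypomorph, and long arrest can let a severe hypomorph form synaptonemal complex (SC) in most nuclei, probably through continued break formation. Some alleles recover and others hardly do, so I could end up recommending a bad tag. An arrested untagged control would give no warning, because wild-type recombination hardly shifts.

Here is what I will do.

1. I will make isogenic diploids homozygous for each construct, plus an untagged control, with NDT80 intact and no other prophase block.
2. I will keep everything at 22°C, since weakened Spo11 is often cold sensitive.
3. I will pilot each strain, sampling on both sides of 24 hours, and harvest when Red1-positive nuclei and SC peak.
4. I will stain for Red1 and Zip1 and choose at least 100 nuclei per sample by Red1, which builds through prophase and is gone by the first division. Sparse samples just need more spreads.
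5. I will call zero or one Zip1 line no SC, since a polycomplex can look linear. Two or more lines will count as partial, and lines throughout the nucleus as full.
6. I will report (partial + full) / Red1-positive nuclei and full / (partial + full).

The order of the tags should hold at adjacent time points and roughly follow crossing over in unarrested cells at 22°C. I'll measure crossovers physically or in spo13 dyads, since choosing tetrads with four live spores can roughly double the estimate in severe mutants.

The evidence for rescue comes from long, cold arrest in one slow background, and the extra breaks are an inference. To learn whether these tags benefit from extra time, I can run arrested cultures separately beside their NDT80 counterparts.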